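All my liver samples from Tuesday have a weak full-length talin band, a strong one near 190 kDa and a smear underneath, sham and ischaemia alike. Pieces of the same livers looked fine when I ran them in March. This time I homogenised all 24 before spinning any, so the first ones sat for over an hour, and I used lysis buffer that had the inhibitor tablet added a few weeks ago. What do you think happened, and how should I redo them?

The talin was almost certainly cleaved in the homogenates, most likely by calpain, which cuts it into a rod of about 190 kDa and a head of about 47 kDa. The smear suggests that other liver proteases joined in. Inhibitors lose activity over weeks in solution, and the wait gave the enzymes time to work. With shams equally affected and the March pieces intact, this points to the preparation, and your remaining tissue is probably fine. Tuesday's lysates can't be rescued.

Start again from frozen tissue, keeping it on dry ice until the moment of homogenisation. Add a new tablet to cold buffer that day, along with 5 mM EDTA and 2 to 5 mM EGTA, because calpain needs calcium and many tablets contain no chelator. Include about 20 µM leupeptin or 10 µM E-64, and add 1 mM PMSF just before use.

Use 20 to 30 mg of liver in about 500 µl, and work in batches of four to six, with sham and ischaemia mixed in each. Homogenise in short bursts on ice and spin within 10 to 15 minutes, at about 14,000 g for 10 minutes at 4°C. Take the supernatant from beneath the fat, set some aside for the protein assay, and immediately heat a portion in sample buffer at 95°C for five minutes. Store the rest in aliquots at −80°C.

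Before committing all 24, try two shams this way, alongside pieces of the same livers pulverised frozen and put straight into hot 2% SDS buffer. Run them on a 6% or gradient gel beside a Tuesday lysate. If both methods give intact talin, carry on. If only hot SDS does, use that for the whole set. If neither does, check whether the tissue has thawed since March and try untouched pieces.

Ischaemia can itself activate calpain, so once the shams are clean, extra 190 kDa band in the ischaemic livers may be real.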